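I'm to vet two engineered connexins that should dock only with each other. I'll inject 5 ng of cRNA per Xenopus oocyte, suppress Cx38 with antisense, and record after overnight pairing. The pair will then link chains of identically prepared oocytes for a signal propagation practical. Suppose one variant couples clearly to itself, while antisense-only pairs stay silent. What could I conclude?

The obvious worry is native coupling, but silent antisense-only pairs would answer that.

I would be rejecting a protein on its behaviour in one expression system. That is risky when the test cell stands in for another, since selectivity needn't transfer. For unknown reasons, an engineered connexin can couple to itself in oocytes yet show no detectable self-coupling in mammalian cells, so a mammalian project could lose a usable variant this way.

That mistake requires a change of host, though, and I have none. The practical uses oocytes prepared just as mine will be. Two neighbours carrying this variant would pass current where the chain is meant to be insulated.

I could therefore conclude that it isn't selective enough for this job. Mammalian recordings would add nothing to the decision. I'll run the oocyte screen as planned, and replace or redesign any variant that clearly couples to itself.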